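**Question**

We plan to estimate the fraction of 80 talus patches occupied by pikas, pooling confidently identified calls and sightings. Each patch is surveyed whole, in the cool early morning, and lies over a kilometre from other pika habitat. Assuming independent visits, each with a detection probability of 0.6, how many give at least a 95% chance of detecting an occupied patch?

**Model answer**

Midday heat might suppress activity, but these visits are early.

Pooling means believing every record, and rare mistakes across many negatives can inflate a count. Malaria geneticists meet this when technical failures to disrupt dispensable genes make them seem essential. In small pika plots, outside calls and old scat create false presences, requiring graded observations and separate true and false detection rates for each sign.

Those errors need either lingering sign or a neighbour within earshot. Calls and sightings do not linger, and the unit here is an entire isolated patch, so a slightly misplaced caller still belongs to it.

The ordinary calculation applies. Three visits give 1 − 0.4³, or 93.6%, and four give 97.4%. Schedule four and pool the records.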